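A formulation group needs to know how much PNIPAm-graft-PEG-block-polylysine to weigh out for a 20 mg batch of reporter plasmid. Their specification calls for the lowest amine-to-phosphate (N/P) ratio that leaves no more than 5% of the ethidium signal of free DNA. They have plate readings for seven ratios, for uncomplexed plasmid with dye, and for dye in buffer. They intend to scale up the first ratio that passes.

The batch recipe depends on a small residual signal, so start from what produces each reading.

Dye in buffer gives B. Free plasmid raises this to D, making its contribution D − B. A polyplex well contains a background P plus a fraction f of that contribution:

S = P + f(D − B), so f = (S − P)/(D − B).

Setting P equal to B assumes that the polymer leaves the dye unaffected. Yet these copolymers can dim ethidium by about a quarter with no DNA present. That estimate is preliminary, so measure P at every ratio, using polymer and dye with identical buffer, incubation and heating. Read these wells alongside fresh B, D and S wells.

Using B understates f by (B − P)/(D − B). Suppose B is 100, D is 350 and P is 75. A sample reading 100 appears to leave nothing accessible, but actually retains 10% and fails the specification.

Scale up the lowest ratio with corrected f at or below 0.05. Because subtraction is approximate, confirm binding on a gel first.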